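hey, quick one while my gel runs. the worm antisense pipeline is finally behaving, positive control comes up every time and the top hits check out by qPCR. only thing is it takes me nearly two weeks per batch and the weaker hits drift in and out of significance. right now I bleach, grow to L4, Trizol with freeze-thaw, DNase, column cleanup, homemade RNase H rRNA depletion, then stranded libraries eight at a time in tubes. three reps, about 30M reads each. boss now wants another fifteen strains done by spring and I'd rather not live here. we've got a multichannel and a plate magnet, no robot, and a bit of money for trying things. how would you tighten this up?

I'd move everything after Trizol into plates and keep the chemistry you've validated. Fifteen strains in triplicate is 45 libraries, so run three batches of 18, each with one replicate of every strain, two wild types and your positive control. That keeps batch separate from genotype.

Bank the worms first. Stagger the bleaches, grow each replicate independently, and park washed L4 pellets in Trizol at minus 80. After phase separation, do the RNA cleanup and DNase with magnetic beads instead of columns, using about 1.8 volumes of RNAClean XP after enzymatic steps. Normalise to one input, say 500 ng, then deplete and build libraries with the multichannel, dispensing master mixes from strips with 10% extra. Make one probe pool for the whole project. Expect roughly four or five bench days per batch from frozen pellets.

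Spend the money on beads, unique dual indexes and a pilot with eight leftover RNAs, checking residual rRNA, strand specificity and your confirmed hits. Test the bead extraction on spare pellets too, and if it's fiddly, use a 96-well spin plate. Get a core quote as well, since handing over depleted RNA saves the most time if you can afford it. I'd skip 3' counting kits, which miss antisense RNAs without poly(A) tails.

The drifting hits are what you'd expect near the cutoff with three reps. A fourth will generally help more than going beyond 30M reads, and now costs just one more batch. Harvest by vulval morphology rather than the clock, because L4 expression changes quickly and slow strains will give you false hits. Analyse everything together in DESeq2 with batch in the design, filter very low counts, and rank by shrunken fold change.

Before the full run, sequence the pool shallowly to catch failures and rebalance it. And freeze a spare pellet at every harvest, so a failed library never sends you back to bleaching.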